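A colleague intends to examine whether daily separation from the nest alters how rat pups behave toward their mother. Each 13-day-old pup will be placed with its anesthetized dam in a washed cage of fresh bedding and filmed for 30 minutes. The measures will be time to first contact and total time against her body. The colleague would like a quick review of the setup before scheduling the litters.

Keep the fresh bedding and run the test as written. Mixing in soiled home-cage bedding is advisable for mouse pups of about 13 days in five-minute trials, where bench experience is that most freeze on a clean floor instead of approaching their anesthetized mother. This plan uses rats and allows 30 minutes, a version that works without soiled bedding. The difference could reflect trial length or other procedures as well as species, so there is reason to keep the full half hour. The litters can be scheduled with no change to the setup.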